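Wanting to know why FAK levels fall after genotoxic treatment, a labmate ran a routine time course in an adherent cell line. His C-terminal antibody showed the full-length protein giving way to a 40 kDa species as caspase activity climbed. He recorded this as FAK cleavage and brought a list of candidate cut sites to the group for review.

A 40 kDa C-terminal species after DNA damage fits FRNK, which the FAK gene produces from its own internal promoter. New FRNK plus unrelated FAK loss would give these same lanes, whatever the caspases were doing. Before pursuing the sites, he should repeat the treatment in cells without full-length FAK, checking that the knockout lies upstream and leaves FRNK transcription possible. Seeing the species there would show that it forms without the supposed parent. Site mapping becomes worthwhile if the band proves to need both FAK and caspase activity.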